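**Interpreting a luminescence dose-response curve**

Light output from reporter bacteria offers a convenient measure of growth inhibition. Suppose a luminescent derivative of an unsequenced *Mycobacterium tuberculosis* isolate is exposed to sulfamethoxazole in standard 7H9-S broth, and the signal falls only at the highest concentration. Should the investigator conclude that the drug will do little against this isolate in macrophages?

That conclusion is premature. When the methionine synthase MetH is defective, vitamin B12 greatly sensitizes this organism to sulfamethoxazole. Whatever the readout, broth lacking the vitamin can miss intracellular activity.

Obtain three curves: unsupplemented, with 0.3 mM B12, and with B12 plus 1 mM methionine to gauge reversal. Interpret only those whose untreated controls grow. Include a MetH-intact strain, because defective ones can exaggerate activity against the species. If B12 reduces the minimum inhibitory concentration at least fourfold, report both values, sequence metH, and test both strains in macrophages before dismissing the drug.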